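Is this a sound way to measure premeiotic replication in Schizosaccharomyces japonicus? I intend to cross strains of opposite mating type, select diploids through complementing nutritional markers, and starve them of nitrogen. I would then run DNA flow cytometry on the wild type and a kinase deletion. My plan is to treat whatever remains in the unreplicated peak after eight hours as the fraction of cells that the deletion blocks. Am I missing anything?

The plan needs a check that those cells entered meiosis, because a cell that never started falls in the same peak as a blocked one. Fused pairs can also pass for replicated cells.

In the related yeast S. pombe, diploids selected by ade6 complementation can include cells that mate or fail to express both mating types on starvation, even when wild type. Instability of the mating-type locus is the likely cause. For your species, treat this as a risk to test.

Starve several fresh, independent wild-type isolates until sporulation should be complete, and score about 200 cells each for spores and mating. If nearly all sporulate without mating, keep them, inspect the deletion too, and gate out clumps. Otherwise, add reporters for both mating types and compare profiles with and without gating for small, double-positive cells.

In S. pombe, partial blocks call for nonswitching H1Δ17 parents with a different antibiotic marker linked to each mat1 allele, and selection for both. An equivalent would need validating in your species. Do the microscopy before calling any fraction blocked.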